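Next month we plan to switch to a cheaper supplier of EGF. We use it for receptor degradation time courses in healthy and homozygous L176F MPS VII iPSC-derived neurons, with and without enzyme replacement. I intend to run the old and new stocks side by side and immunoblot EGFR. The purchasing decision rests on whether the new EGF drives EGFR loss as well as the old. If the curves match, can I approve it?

Normal EGFR curves in this model deserve a moment's thought. These patient neurons clear EGFR normally while failing to lose the coxsackievirus and adenovirus receptor (CAR) after stimulation, and enzyme corrects that failure without changing the EGFR result. If I were declaring degradation intact or the treatment ineffective, I would need CAR too.

Here, though, I'm comparing two bottles of EGF by what they do to EGFR. The blot measures exactly that. A CAR assay uses a different ligand and would tell me nothing about either bottle, whatever the reason for CAR's persistence.

I'll use sister wells, matched concentrations and identical chase times, with no-ligand controls. I'll include a couple of lower concentrations so that saturation can't disguise a weaker stock. Old and new samples will share a membrane, with bands in the linear range and normalized to total protein. If both stocks give clear loss and the curves agree within our usual replicate spread, I'll approve the new supplier.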